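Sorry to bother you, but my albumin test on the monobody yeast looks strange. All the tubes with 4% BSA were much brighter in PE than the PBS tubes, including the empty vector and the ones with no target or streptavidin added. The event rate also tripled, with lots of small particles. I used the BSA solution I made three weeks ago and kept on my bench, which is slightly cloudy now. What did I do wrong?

Your BSA has almost certainly grown bacteria or fungi, which happens easily at room temperature. Microbes would explain the cloudiness and extra small particles, and they or their products can fluoresce in the PE channel. Since tubes without streptavidin were bright too, the signal isn't coming from your monobody binding anything. Aggregated BSA is the other possibility, and the fix is the same.

Discard the bottle as biological waste, along with any buffers made from it, and disregard this run's BSA results. If you want confirmation first, look at a drop under phase contrast at 400x. Run the cytometer's cleaning cycle, typically 10% bleach followed by water for about ten minutes each, and tell whoever looks after it.

For the repeat, dissolve 2 g of BSA in PBS to a final 50 mL. Letting the powder sink in from the surface avoids clumps and foam. Check that the pH is about 7.4, pass it through a 0.22 µm filter, and keep it at 4 °C for up to a week or freeze aliquots at -20 °C. Use freshly induced yeast, and replace any reagent that shared a tip with the old bottle.

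Before using any target, run the new BSA alone, then unstained yeast incubated in PBS or BSA and washed twice. The BSA alone should give few events, and the two yeast samples should look nearly identical. If the yeast are still brighter, add a wash and try another lot or a fatty-acid-free grade. Then repeat with the same controls, which were exactly the right ones to catch this.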